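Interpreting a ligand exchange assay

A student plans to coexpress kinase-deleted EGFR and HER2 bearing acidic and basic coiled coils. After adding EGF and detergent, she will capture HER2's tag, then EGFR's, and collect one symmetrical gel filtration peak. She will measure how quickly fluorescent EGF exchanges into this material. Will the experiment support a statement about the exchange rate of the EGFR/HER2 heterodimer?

As planned, it gives only the preparation's rate. EGFR homodimers can persist despite these steps, reaching about half the dimer particles in cryo-EM, and they also bind EGF.

She must check the solution itself. She should pass aliquots over excess HER2-specific resin and blank resin, then blot the unbound fractions for both receptors. Substantial EGFR left after complete HER2 removal needs sizing by gel filtration, with correction for any homodimer in the pool. If EGFR instead disappears alongside HER2 while passing through the blank, she can assign the rate to the heterodimer.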